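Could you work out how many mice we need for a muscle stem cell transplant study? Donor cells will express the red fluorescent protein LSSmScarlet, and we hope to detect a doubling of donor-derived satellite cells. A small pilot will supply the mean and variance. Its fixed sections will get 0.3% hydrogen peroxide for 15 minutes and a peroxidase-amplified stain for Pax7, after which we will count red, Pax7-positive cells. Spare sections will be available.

Before calculating group sizes, make sure the pilot can see the donor cells. Your peroxide step abolishes the fluorescence of purified LSSmScarlet in solution. I cannot assume the same size of effect in fixed muscle, but substantial fading would distort both mean and variance and make successful grafts look poor. More mice would not restore the missing cells.

Photograph two spare sections, then incubate one in the block and one in buffer for equal times. Wash and rephotograph the same cells without changing settings. For each section, count detectable cells and divide the final background-subtracted intensity by the initial value.

Equal retention lets you keep the block, after one confirmation through the whole protocol. If peroxide causes extra loss, try Pax7 detection with a far-red secondary and no block first. If weak staining forces you to use amplification and background requires the block, record the red cells beforehand and align those images with the Pax7 images.

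Run the pilot with whichever procedure preserves the donor count, and base the power calculation on its per-mouse mean and variance.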